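When is one event more than one thing? At overexcitable fly nerve-muscle junctions, small spontaneous voltage blips are taken to represent one vesicle of transmitter each. Probably several vesicles often release together. Dividing a stimulated response by this oversized unit gives too few vesicles.

Light scattering has a similar difficulty with purified gene delivery vectors. In ordinary buffer the particles gather into clumps, apparently held by their surface sugars, and the instrument sizes each clump as a single large particle. In both cases, an unresolved bundle is mistaken for an individual.

**Exercise**

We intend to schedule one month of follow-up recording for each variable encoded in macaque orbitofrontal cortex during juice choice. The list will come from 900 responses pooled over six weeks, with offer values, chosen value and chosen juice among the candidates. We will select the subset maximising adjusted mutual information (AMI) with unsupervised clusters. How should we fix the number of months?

**Solution**

A cluster corresponds to the blip or clump, and an encoded variable to the vesicle or particle. The resemblance is in the counting only. Correlated variables produce neighbouring clusters, and week-to-week changes in preference probably broaden them until they merge. We would book too few months and leave real signals unstudied.

Do not schedule from the AMI maximum, which tends to be conservative. It may indicate two variables where regression supports four, but that rests on little evidence, so simply doubling it is unjustified.

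Decide how many first. Take the number from prior evidence, or add variables to a regression analysis until the next explains less than a further 5% of responses. Book that many months. Then decide which, by inspecting the best AMI subset of that size and checking that its members recur across session pools.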